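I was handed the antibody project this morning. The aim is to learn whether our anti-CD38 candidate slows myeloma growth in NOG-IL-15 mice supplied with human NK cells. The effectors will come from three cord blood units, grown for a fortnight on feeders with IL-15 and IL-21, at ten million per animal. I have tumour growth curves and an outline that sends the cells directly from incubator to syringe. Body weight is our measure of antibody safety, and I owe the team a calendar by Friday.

If I follow that outline, I will be injecting highly activated cells. They can take weight off irradiated mice within two days, by an amount that varies with the donor. I might blame the antibody, or lose the animals from one cord unit.

So the essential calendar entry is day 12, when I will wash all three cultures and replate them without IL-15, IL-21 or any other cytokine. Injection stays on day 14. Irradiation goes on day 10, at only 0.9 Gy for this strain.

Will I weaken my effectors? Engraftment and antibody-dependent killing should survive the pause, but I will seed extra, recount, and check against unrested cells that CD69 falls and CD16 stays. CD38 should persist too, so our antibody may bind the NK cells themselves.

Support for this is slim, labs disagree, and cord cells may behave differently. I will pilot each unit without antibody, next to irradiation-only animals, with daily weighing. Should the cells still cause losses, I will stretch the rest towards four days for every unit, viability permitting.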